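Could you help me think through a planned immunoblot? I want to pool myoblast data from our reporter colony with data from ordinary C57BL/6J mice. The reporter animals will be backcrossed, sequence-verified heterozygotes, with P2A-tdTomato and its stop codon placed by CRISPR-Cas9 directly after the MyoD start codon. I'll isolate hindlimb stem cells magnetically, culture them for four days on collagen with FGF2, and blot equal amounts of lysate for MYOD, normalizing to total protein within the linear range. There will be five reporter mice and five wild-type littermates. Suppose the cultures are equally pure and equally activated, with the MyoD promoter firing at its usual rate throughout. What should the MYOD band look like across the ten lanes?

The insertion site is what matters here. With tdTomato and its stop codon directly after the start codon, translation ends before reaching the MyoD coding sequence. P2A cannot rescue anything beyond that stop, so your heterozygotes have only one working copy.

Could that copy compensate? MYOD does regulate its own gene, but with the promoter firing at its usual rate, there is no extra transcription to cover the loss. Expect a normal-sized band, around 45 kDa, in all ten lanes, with the five reporter lanes at roughly half the wild-type intensity. Total-protein normalization will preserve that difference. Analyze the genotypes separately, because pooling would mix MyoD heterozygous-null cells with normal ones.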